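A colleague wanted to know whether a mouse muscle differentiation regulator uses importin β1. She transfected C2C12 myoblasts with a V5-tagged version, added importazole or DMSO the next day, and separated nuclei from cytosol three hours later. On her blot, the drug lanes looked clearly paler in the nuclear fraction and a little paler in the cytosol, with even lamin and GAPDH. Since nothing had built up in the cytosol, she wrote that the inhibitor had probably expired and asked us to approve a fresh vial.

The total amount of a transiently expressed protein can fall during just three hours of importazole treatment. Protein held out of the nucleus then joins a shrinking cytosolic pool, and that band can weaken although the drug is working. Her blot therefore gives no reason to discard the vial. Nor does it establish an import defect yet, and her even loading markers cannot settle the matter, because long-lived proteins may hide such a decline.

The repeat should ask whether the nucleus loses more than an overall drop would explain.

First, she should add a V5-tagged protein that stays outside the nucleus, driven by the same promoter. Each construct needs drug and DMSO dishes, on at least three separate occasions, with a little unfractionated lysate kept from every dish.

Next, she should confirm that lamin and GAPDH separate cleanly, and express nuclear V5 relative to lamin (N) and cytosolic V5 relative to GAPDH (C). The control's change in C estimates the overall drop. Its faint nuclear band shows how much signal is merely background.

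She can then work out R = (N_drug / N_DMSO) / (C_drug / C_DMSO) within each repeat. If both fractions shrink by the same proportion, R is one and lower abundance is explanation enough. If R is repeatedly below one, and the control's nuclear signal does not fall similarly, import is impaired. The calculation is unreliable for a nuclear band barely above background.

Finally, she should blot the reserved lysates. Reports of the decline are limited and mixed, so she needs to see whether it occurs in myoblasts and whether her regulator and the control fall together. A severe loss calls for a viability check and a lower dose or shorter exposure. A positive result should be followed by importin β1 co-immunoprecipitation and imaging of mutants with weakened binding.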